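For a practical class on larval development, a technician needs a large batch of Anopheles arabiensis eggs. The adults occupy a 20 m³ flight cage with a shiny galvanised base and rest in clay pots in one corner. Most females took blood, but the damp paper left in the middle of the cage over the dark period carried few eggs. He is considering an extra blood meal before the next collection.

**1. Does the sparse paper show that the females need more blood?**

No, it shows only how many eggs reached the paper. The close relative Anopheles gambiae often lays on reflective flooring in large dark cages, probably because it resembles water. Extra feeding would not fix that, so he should examine the base for eggs.

**2. What arrangement should he try?**

He should keep a faint, cool lamp directed at the dish from dusk until morning. The dish, holding filter paper on a saturated sponge, goes next to the pots two to three days after feeding. Room lighting keeps its normal cycle, and the beam should touch as little metal as possible.

**3. Can he assume this works for his species?**

He cannot, because the experience behind it comes from one strain background of Anopheles gambiae. He should alternate lit and unlit collections, count eggs in precleaned floor squares and scale to the whole base. He should adopt the lamp if it raises dish eggs ÷ (dish eggs + floor eggs), choosing the weakest effective setting.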